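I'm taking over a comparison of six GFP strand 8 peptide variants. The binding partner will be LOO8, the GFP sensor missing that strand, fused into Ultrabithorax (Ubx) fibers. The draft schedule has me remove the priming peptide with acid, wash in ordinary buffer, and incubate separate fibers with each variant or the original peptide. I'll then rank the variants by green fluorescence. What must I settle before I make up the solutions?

I must settle the salt first. Stripping and washing at 0.3–0.5 M NaCl leaves these fibers without significant recovery even with the original peptide, so I'd be ranking noise. Using 1.0–1.25 M restores the response, while 1.5 M buries it in background. Nobody has pinned down which step needs the salt, so I'll put 1.25 M in both the pH 2.0 strip and all three pH 8.0 washes. Each peptide goes on at 120 µM overnight at 25°C, in phosphate with 0.5 M NaCl. I'll rank variants only once the original clearly outshines a no-peptide control.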